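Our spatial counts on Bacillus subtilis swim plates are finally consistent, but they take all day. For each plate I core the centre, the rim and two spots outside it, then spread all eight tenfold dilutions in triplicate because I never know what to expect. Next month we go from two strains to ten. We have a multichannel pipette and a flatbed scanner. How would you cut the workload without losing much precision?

I'd switch to diluting in 96-well plates and spotting with the multichannel. That replaces 96 spread plates per swim plate with about two square ones.

1. Take equal cores into 1 ml of saline and vortex for a fixed time, keeping the dispersal method that now works for you.
2. Make tenfold dilutions, 20 µl into 180 µl, mixing well and changing tips at each step.
3. Spot 10 µl of all eight dilutions in triplicate on well-dried square plates.
4. Incubate at 25 to 30 °C and scan while colonies are small, since Bacillus soon merges. Using 2% agar helps limit spreading.
5. Count spots with about 5 to 30 colonies, using ImageJ checked against a few manual counts. Divide the total colonies by the total volume of original sample they represent.

Counting 50 colonies in total gives about 14% sampling error, and 100 gives 10%. If spots are too crowded, tilt the plate so they run into tracks, which hold more countable colonies.

Spots only detect down to about 100 CFU/ml each, so also spread 100 µl undiluted for the outside cores. Your existing counts should let you narrow each position to four dilutions once the new strains have had one full run.

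Compare both methods on one set of samples first, and put any spare effort into independent swim plates.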